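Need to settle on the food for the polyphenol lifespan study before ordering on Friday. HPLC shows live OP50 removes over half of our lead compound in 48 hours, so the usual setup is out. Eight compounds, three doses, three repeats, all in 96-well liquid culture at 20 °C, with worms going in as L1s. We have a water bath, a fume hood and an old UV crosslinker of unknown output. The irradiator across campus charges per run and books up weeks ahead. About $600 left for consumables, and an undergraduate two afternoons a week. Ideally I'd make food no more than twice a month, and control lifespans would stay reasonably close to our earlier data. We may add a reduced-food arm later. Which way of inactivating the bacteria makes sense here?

I'd use paraformaldehyde-treated OP50. The treatment stops bacterial metabolism, suits large batches and needs only your hood and ordinary culture equipment, well within $600. Worms develop slightly more slowly, but lifespans are generally close to those on live food.

Add paraformaldehyde to an overnight culture to 0.5%, using ready-made 16% solution (about 32 mL per litre) to avoid handling powder. Shake sealed for an hour at 37 °C, then wash five times in sterile buffer, since residual formaldehyde can affect both worms and polyphenols. Do open steps in the hood and collect the washes as chemical waste. Resuspend in S complete at 100 mg/mL wet weight, refrigerate in aliquots and feed at your usual level, or about 6 mg/mL. A litre every two weeks should be ample, and your undergraduate can process it in an afternoon. Plate a sample of each batch on LB and reject any that grows.

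Order on Friday, but before the full study, repeat your 48-hour HPLC with treated bacteria, live bacteria and medium alone. Polyphenols also oxidise and stick to cells, and killing fixes neither. Loss in medium alone calls for redosing, while extra loss with treated cells suggests binding, which extracting the pellet can confirm. Alongside, check that L1s reach adulthood, and time any FUdR by the L4 stage. Include live-food vehicle controls in the first run to link to your earlier data.

Irradiation is the best fallback if worms grow poorly, provided one or two bookings cover the study and it passes the same HPLC test. Heat is cheapest, but seems to destroy nutrients that larvae need, so it is better for treatments starting in adults. Even halving a heat-killed ration that supports normal growth can make larvae arrest as dauers. I'd skip the crosslinker, because cells that no longer form colonies can still metabolise.

For the reduced-food arm, raise larvae on the full ration, then dilute the same stock from adulthood and pilot several levels. If restriction must start at L1, first check that nearly all larvae mature at each level, since the margin depends on your food. Keep each repeat's treatments and controls on the same batches, so food differences can't pass for compound effects.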